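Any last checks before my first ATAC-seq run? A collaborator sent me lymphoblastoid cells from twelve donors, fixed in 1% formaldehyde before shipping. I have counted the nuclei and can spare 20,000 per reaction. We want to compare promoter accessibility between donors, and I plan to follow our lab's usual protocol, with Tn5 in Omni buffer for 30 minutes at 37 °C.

**Best answer:** Run those 30 minutes at 55 °C instead. Your protocol suits native nuclei, where extra heat lowers transcription start site (TSS) enrichment. Fixation reverses that response, so expect roughly 1.5 times the enrichment at 55 °C. Promoters benefit, and possibly CTCF sites, but you pay with more mitochondrial reads and slightly less enhancer coverage, so allow extra sequencing. The evidence is limited, so first try both temperatures on one donor, comparing TSS enrichment, mitochondrial fraction and reads in pooled peaks together. Then use one temperature for all twelve.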